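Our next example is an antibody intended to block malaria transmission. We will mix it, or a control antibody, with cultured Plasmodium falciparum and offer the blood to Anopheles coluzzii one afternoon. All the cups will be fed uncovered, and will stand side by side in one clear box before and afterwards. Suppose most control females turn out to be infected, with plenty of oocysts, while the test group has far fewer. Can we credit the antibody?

Recall when you would have to say no. If you keep this mosquito in dark enclosures before, during and after a falciparum feed, you get more infected females and heavier oocyst loads than under standard lighting. You get that even at the same hour of feeding, with no detectable difference in how much blood they take. So if somebody had covered the controls and left the test cups out, the comparison would be confounded, and an antibody that did nothing could look impressive.

Now follow our cups through the day. They wait in the same clear box, they all feed uncovered, and they return to that box together. At every stage they share their light and their enclosure, so neither can explain a gap between them.

Would we gain anything by moving everything into darkness? That is what you do when afternoon controls are too weakly infected to show a reduction, and ours are well infected. We keep the ordinary lighting, compare the proportions infected and the oocyst counts as usual, and read the reduction as blocking by the antibody.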